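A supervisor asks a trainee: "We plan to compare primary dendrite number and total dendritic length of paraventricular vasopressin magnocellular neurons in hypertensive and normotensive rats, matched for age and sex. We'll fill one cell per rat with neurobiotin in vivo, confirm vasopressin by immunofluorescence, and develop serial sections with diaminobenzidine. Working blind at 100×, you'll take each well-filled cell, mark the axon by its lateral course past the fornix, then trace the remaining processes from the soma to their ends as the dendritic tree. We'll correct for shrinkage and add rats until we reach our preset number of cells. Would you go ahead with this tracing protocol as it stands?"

Most of the ways your groups could differ artificially are covered. Age and sex are matched, immunofluorescence excludes oxytocin cells, and blinding keeps my expectations out of the tracing. Shrinkage is corrected, and one cell per rat gives independent observations. Neurobiotin might spread to coupled neighbours more readily in an activated vasopressin system, but a second labelled soma should be evident in serial sections. Fills might also fail more often in hypertensive rats, although applying the same quality standard blind limits the risk of mistaking poor filling for short dendrites.

The step that troubles me is treating everything left over as dendrite. A lateral course past the fornix identifies the axon heading for the neurohypophysis, but doesn't establish that it is the only axonal process. Magnocellular axons can arise from dendrites and give off collaterals, and my recollection, which I haven't checked, is that some of these cells have additional axons projecting within the brain. A collateral from the marked axon would be excluded with its parent. A separate axon leaving the soma, however, would count as a primary dendrite, and one leaving a dendrite would be added to its length. An in vivo fill preserves long projections, so a single mistake could add millimetres, rivalling the true tree.

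That error needn't cancel between groups. If hypertension changes axonal branching or how far tracer travels along axons, we would report the result as dendritic remodelling. Blinding wouldn't help, because I would be faithfully applying the same wrong definition to every cell. Even an evenly distributed error could obscure a real difference.

The risk of counting axon as dendrite is substantial enough that I would change the tracing rule before starting. I would classify every process and branch by preset criteria, using taper, calibre and course, since beading occurs in both types. Thin, untapering, far-travelling processes would be recorded separately wherever they originate, while a dendritic stem bearing an axon would still count as dendrite. The rest can stay as planned.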